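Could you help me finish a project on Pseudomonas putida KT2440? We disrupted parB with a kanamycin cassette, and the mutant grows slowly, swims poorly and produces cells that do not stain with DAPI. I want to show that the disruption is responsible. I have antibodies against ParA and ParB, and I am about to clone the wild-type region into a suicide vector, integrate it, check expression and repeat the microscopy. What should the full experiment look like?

Build that vector so that it can leave the chromosome again and take the mutant allele with it. A restored native locus should be your primary test of causation.

In Pseudomonas aeruginosa parB mutants, a single-crossover integrant can show apparently normal ParA and ParB levels while remaining defective in both segregation and motility. The cause is unknown, but the proteins stabilize each other, and too much or too little disturbs partitioning. A blot can miss small imbalances or altered timing. Plasmids are no safe shortcut, since they can overproduce ParB even uninduced.

1. Clone wild-type parB, with homology on both sides of the disruption, into a suicide vector carrying sacB.

2. Select the integrant and freeze it as an intermediate. Continue even if it looks just like the mutant.

3. Grow it without selection, plate on sucrose, and screen for loss of both the vector marker and kanamycin resistance. Confirm by PCR and sequencing that the vector, duplication and disrupted allele are gone.

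4. Grow wild type, mutant, integrant and revertant in the same medium to the same phase. Minimal medium and stationary phase can each roughly double a mutant's anucleate fraction.

5. Count about 1,000 cells to detect a defect of a few percent, and at least 5,000 to support full rescue. Zero anucleate cells among N gives a 95% upper bound of about 3/N.

6. Score growth, swimming and, if your parent strain does it, swarming separately.

7. Blot for both proteins, and compare the number and placement of ParB foci with wild type by immunofluorescence.

Recovery maps the defect to the replaced region, although effects on ParA or neighboring genes remain possible. Suspect secondary mutations mainly if a verified revertant stays defective. The integrant warning rests on one null allele in one P. aeruginosa background, so your four strains will show whether it applies to P. putida.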